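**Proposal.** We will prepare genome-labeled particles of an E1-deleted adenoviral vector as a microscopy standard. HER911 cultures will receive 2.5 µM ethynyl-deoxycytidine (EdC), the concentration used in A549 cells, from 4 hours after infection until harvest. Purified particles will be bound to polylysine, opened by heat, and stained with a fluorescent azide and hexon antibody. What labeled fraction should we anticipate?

**Review.** Any estimate borrowed from the original method assumes that changing the host leaves incorporation unchanged. Yet a modified nutrient is useful only to cells whose enzymes tolerate the modification. Others carry on with the natural compound and turn out a normal, unmarked product.

HER911 behaves this way with EdC, as does HEK293. Viral DNA replicates but stains near background, probably because the kinases discriminate against the analog. By inference, I would anticipate almost no labeled particles. You could lose the preparation, and then weeks adjusting the heating and copper.

Please substitute 5-vinyl-2′-deoxyuridine (VdU) on the same schedule. Titrate it up to 50 µM on HER911 coverslips first, checking infectious yield and overlap with viral DNA-binding protein. Detect it on fixed particles with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C, omitting the heat opening. Name this intercalating probe in the budget, as conventional tetrazine dyes fail to detect VdU. Promise no percentage until you have counted click-positive hexon spots over all hexon spots, with a threshold set on identically stained unlabeled particles.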